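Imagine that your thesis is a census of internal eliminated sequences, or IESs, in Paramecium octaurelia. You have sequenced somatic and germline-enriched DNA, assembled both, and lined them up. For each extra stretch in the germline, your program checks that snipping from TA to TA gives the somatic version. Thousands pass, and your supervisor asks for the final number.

Before you answer, open the discard pile. Two IESs can sit just one retained base apart, and your aligner sees one lump. Snip out the lump and you lose bases the cell keeps, so your program rejects both. Give every reject, and every site seen only in reads, a second chance with two snips. Find the somatic junction's two TAs and spacer inside the germline stretch, and cut on either side. You need two TA-bounded pieces of credible IES length and a perfect somatic match. That is reasoning without a benchmark, so check reads across the junctions.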